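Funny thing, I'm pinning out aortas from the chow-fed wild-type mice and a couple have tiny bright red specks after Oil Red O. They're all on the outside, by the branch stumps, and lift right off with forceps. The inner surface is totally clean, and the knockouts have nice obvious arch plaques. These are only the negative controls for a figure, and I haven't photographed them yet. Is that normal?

Yes, that's normal. Those specks are bits of adventitial fat, which clings around branch stumps and stains brightly with Oil Red O. Real plaques sit in the intima, on the luminal side, and don't lift off the outside. Clean inner surfaces in your wild-types and obvious arch plaques in your knockouts are just what you want.

Pick the specks off before photographing, because the wall is thin enough for them to show through and look like lesions. Work under the dissecting scope with fine forceps, keeping the tissue wet with PBS. Snip anything stubborn with spring scissors, since pulling near a branch can tear the wall. Give the knockouts the same cleanup, as outside fat is easier to miss behind real plaque and would inflate any area measurement.

Then rinse, replace the PBS to clear floating red debris, and pin them flat with the lumen facing up. Photograph them fully submerged to avoid glare, using the same magnification, exposure and white balance for both groups, with a scale in the frame. There's no need to restain or exclude these aortas.

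For the next batch, remove as much fat as you can before staining, then do a second pass before opening the vessel, when the dye makes the leftovers easy to see.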